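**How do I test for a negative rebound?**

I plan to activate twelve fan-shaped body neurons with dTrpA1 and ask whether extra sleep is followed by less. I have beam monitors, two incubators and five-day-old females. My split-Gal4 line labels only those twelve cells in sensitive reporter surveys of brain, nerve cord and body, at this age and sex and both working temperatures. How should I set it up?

**Best answer**

Assigning two successive effects to one labelled population can be risky, because a label may include other cells that cause one of them. With one central complex driver, the drop after induced sleep probably comes from ventral nerve cord neurons, and tsh-Gal80 is needed to separate the phases.

That requires expression outside the target, which your surveys exclude under the relevant conditions. There is nothing to subtract.

Use the ordinary design. Run experimental flies and parental controls together through baseline at 22°C, 24 hours at 29°C and a full recovery day. For each phase, subtract the controls' change from baseline from the experimental change. Confirm sleep by video and arousal tests. You can attribute both effects to activating your neurons, with homeostasis one possible explanation.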